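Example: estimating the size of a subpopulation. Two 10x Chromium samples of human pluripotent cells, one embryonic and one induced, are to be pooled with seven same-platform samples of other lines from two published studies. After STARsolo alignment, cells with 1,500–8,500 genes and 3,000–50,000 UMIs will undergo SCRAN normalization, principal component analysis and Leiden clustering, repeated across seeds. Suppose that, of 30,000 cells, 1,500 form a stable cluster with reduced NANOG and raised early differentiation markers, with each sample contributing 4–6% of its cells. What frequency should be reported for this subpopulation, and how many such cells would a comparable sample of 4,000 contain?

The pooled proportion is 1,500 divided by 30,000, or 5%. Whether that represents a subpopulation depends first on why the cells cluster together.

Combining lines and studies without batch correction can make cells group by origin, and stability across seeds would not expose this. Such a cluster, however, would be dominated by one sample or study. Here all nine samples contribute 4–6% of their cells, so the cluster cuts across origins. Batch effects may structure the remaining cells, but they do not plausibly explain this group.

A technical state shared by all samples, such as damaged or shallowly sequenced cells, could also recur and show reduced NANOG through dropout. The gene and UMI limits remove the poorest libraries, however, and dropout would not explain a coordinated rise in early differentiation markers. A small differentiating fraction is also expected in pluripotent cultures. Filtering or dissociation could alter its recovery, but moving the estimate even to 4% or 6% would require roughly a 20% difference in relative recovery, and nothing given indicates that.

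The frequency to report is therefore about 5% of cells passing quality control, with a range of 4–6% across nine samples, for a subpopulation with an early differentiation profile. A comparable sample of 4,000 retained cells should contain about 200 such cells, or roughly 160–240 given the observed range. Counting variation alone contributes a standard deviation of about 14 cells.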